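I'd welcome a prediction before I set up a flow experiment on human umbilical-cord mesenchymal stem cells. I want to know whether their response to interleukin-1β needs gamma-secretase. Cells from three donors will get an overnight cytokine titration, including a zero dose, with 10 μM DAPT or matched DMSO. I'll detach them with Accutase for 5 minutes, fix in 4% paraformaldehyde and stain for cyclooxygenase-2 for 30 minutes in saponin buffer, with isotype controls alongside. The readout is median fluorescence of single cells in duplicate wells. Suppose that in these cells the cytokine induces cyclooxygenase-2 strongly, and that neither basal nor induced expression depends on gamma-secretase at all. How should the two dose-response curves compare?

If neither basal nor induced cyclooxygenase-2 depends on gamma-secretase, inhibiting it with DAPT leaves expression unchanged. A 10 μM dose is conventional and generally well tolerated overnight, and matched DMSO accounts for the solvent. Cyclooxygenase-2 is intracellular, so brief Accutase treatment won't strip it, and saponin gives the antibody access equally in both arms. Donors may differ in brightness or sensitivity, so compare treatments within each donor.

The DAPT and DMSO curves should overlap within replicate scatter, starting at the same zero-dose baseline and rising strongly with interleukin-1β, with the same half-maximal dose and the same plateau if your titration reaches saturation.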